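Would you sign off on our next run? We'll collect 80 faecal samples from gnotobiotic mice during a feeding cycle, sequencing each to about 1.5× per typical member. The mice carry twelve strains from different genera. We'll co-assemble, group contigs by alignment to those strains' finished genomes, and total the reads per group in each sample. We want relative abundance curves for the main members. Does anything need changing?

Eighty light samplings did make me pause. With only a few events per measurement, random scatter can mislead any procedure that infers groups from similar-looking profiles. Binners such as CONCOCT can misassign contigs for this reason when coverage nears zero, though results differ among labs and users should check their own setup.

For that to happen, coverage has to decide where a contig belongs. Yours are placed by sequence matches to known genomes, so no noisy profile gets clustered. The assembly draws on the combined 120×, and each abundance estimate sums reads across a whole genome, which at 1.5× means many thousands of short reads.

Go ahead with all 80 as planned, normalising as usual for genome length and each sample's mapped reads.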